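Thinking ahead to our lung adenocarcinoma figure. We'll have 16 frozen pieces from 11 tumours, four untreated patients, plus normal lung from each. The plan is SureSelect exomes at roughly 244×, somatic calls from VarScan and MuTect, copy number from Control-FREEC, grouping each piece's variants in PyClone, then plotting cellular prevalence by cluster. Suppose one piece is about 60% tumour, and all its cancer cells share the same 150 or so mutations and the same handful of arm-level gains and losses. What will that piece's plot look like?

Let's start with 100 cells, 60 malignant and 40 normal, and follow one mutation. Extraction pools their DNA, with little reason to favour either. At a diploid site, we have 60 mutant copies among 200, so the allele fraction is 0.30. On an arm that has lost one copy, a retained mutation gives 60 among 140, or 0.43. With a single-copy gain, we get 0.23 or 0.46, depending on whether the mutation was duplicated.

Next we capture and align. Both steps leave behind slightly more mutant than reference fragments, but for substitutions this only nudges the fractions down. At 244×, we expect about 73 mutant reads at a diploid site, so the callers lose little outside poorly covered exons. Sampling scatter is roughly 0.03 in allele fraction, or 0.1 in prevalence, and PyClone models that noise.

Now, could those different allele fractions turn into separate clones? They could if we treated everything as diploid, but PyClone accounts for local copy number and weighs the possible numbers of mutant copies. To get a substantial false cluster, we would need wrong copy numbers across many mutations. Here, gains and losses shift depth by about 30% over whole arms, which Control-FREEC should readily resolve against matched normal. A few variants at segment boundaries or with ambiguous multiplicity may stray, but they are unlikely to make a convincing second population.

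Finally, the normal cells' contribution is removed through the tumour content we supply, so we give PyClone 0.6, along with major and minor copy numbers, and use its beta-binomial model.

We should see one dominant cluster holding nearly all 150 mutations at a cellular prevalence near 1.0, probably just below, perhaps with a few tiny stray clusters. It sits there because prevalence is expressed among cancer cells. Labelling each cluster with its mutation count will make clear that this piece contains one clone.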